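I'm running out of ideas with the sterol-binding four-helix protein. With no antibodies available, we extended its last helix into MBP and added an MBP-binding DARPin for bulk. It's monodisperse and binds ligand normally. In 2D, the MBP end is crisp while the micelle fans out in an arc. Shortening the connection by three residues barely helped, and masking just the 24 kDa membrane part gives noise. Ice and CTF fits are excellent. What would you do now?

I'd stop processing and replace the single-helix connection. The arc says that MBP and the DARPin align well while the membrane part swings on a hinge. Removing three residues leaves that hinge in place, and 24 kDa inside a micelle has too little signal to align alone.

This is the order I'd work in:

1. Check the PDB for a same-fold relative with a nanobody bound mainly to one short loop, and move on if there is none. If your equivalent loop is similar in length, poorly conserved and uninvolved in sterol binding, graft in that segment and its supporting residues, keeping helical register and adding no linkers. Adapt the nanobody's framework to bind the anti-nanobody Fab NabFab. This avoids a fusion hinge, but it's uncertain for your fold, so make BRIL constructs too.
2. Anchor a fused marker at two points. Insert BRIL into a short loop away from the sterol site, with both junctions continuous with your helices. The anti-BRIL Fab BAG2 is an existing reagent, so you need no antibody of your own, and an anti-Fab nanobody stiffens its elbow, as it does NabFab's. Predict 20 or so variants in AlphaFold, shifting each junction one residue at a time, and express about six with unbroken, confident helices. Prediction weeds out bad junctions, but even continuous helices can bend.
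3. Try lipidic cubic phase crystallization alongside, if you can make a few milligrams. Small helical proteins suit it well. Use the unfused protein and the BRIL constructs at 20 to 40 mg/ml with ligand. Add your sterol to the monoolein, and avoid the customary cholesterol if it competes.
4. If no loop tolerates changes, select a sybody or a yeast-display nanobody against the unfused, ligand-bound protein. That needs no immunization, though it can take a few months. Choose one that recognizes a folded epitope, then enlarge it with NabFab or a Legobody, checking scaffold compatibility first.

Screen by fluorescence SEC and ligand binding, then collect 500 to 1,000 movies on each of the best two or three. Commit to a full dataset only when the micelle holds still relative to the Fab and shows helices inside it. Your present construct shows why good biochemistry can't settle that.

If you want one last pass at the existing data, give a day to 3D classification without alignment after refining on MBP, and refine any subset with a compact micelle. With a continuous arc, I wouldn't expect enough resolution to place a sterol.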